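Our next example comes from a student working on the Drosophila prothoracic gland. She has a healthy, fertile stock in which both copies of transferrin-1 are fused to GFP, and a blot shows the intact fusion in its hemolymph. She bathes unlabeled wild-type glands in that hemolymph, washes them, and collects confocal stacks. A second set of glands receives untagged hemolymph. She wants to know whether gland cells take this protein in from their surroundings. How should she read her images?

She should measure GFP inside the gland cells and compare it with the untagged controls, using identical microscope settings. That means outlining cell interiors, leaving out the surface where protein can stick, subtracting background, and treating each gland as one replicate. Internal puncta clearly above autofluorescence support uptake.

You may remember that this experiment can mislead us with ferritin. A ferritin cage carries thousands of iron atoms and probably only a few tags, so a useful amount of iron could arrive with almost no fluorescence. GFP on the cage might also hinder receptor binding. There we would ask whether the carrier rescues an iron-starved gland.

But look at which protein she has. Fly transferrin carries about one iron atom, and every molecule in her stock has a tag. That is roughly a thousand times more label per iron atom, and the health of her flies suggests that the fusion works. Her question also concerns entry of the protein, which is just what GFP follows. She can go ahead and score the stacks she has.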